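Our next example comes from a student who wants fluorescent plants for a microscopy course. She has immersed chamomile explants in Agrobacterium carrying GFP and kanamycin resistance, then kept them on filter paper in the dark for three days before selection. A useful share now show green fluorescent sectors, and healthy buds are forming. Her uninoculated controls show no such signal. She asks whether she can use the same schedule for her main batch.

The plant is chamomile, and that settles the schedule. About three days of co-culture suits this species, and her explants are already expressing and regenerating.

You would answer differently if she had multiple bud clusters of Impatiens walleriana. That tissue yields little or nothing after two or three days with Agrobacterium. There you co-cultivate for six or seven, on barely damp filter paper so that the bacteria stay in check. But the need for extra time belongs to that tissue. Sharing a reporter, an antibiotic and a paper support does not give chamomile the same need. Doubling her co-culture would delay selection and give the bacteria more opportunity to damage the explants, with no reason to expect a gain.

So she should go ahead as usual. She co-cultivates for three days, transfers to her selective medium with an antibiotic to remove Agrobacterium, and roots the shoots. Then she checks for uniform fluorescence, confirms integration molecularly, and counts at most one independent event from each starting explant.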